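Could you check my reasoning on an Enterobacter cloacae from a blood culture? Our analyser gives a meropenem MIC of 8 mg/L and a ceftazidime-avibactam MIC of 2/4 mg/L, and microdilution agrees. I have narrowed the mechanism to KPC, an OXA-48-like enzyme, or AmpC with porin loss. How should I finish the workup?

Those are likeliest, but keep metallo-β-lactamases as "less likely, not excluded". Some active producers test susceptible by both your methods, apparently because standard media supply too little zinc, though evidence for that cause is limited.

Before ceftazidime-avibactam is prescribed, run a PCR or lateral flow panel that includes NDM, VIM and IMP. If any is detected, warn the treating doctors that the susceptible result is unreliable. Then check activity by carbapenem inactivation with and without EDTA before blaming zinc, because a broken gene could also explain the MIC.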